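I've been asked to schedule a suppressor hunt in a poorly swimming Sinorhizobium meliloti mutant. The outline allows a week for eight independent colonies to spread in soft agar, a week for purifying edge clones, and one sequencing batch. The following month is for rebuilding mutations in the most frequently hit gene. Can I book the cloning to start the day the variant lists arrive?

That depends on whether the lists can tell me what to clone. I'll be collecting the winners of a race that an undamaged strain could also learn to run faster. In such a race, changes useful to any competitor can turn up again and again, and may outnumber any one repair.

So a gene mutated in all eight clones might only suit them to soft agar. I could spend the month on it while the suppressors sit in my spreadsheet as one-offs. Motile wild-type Listeria can acquire mutations within days on these plates, probably for faster spreading. For my organism that is only a suspicion, but I can test it without adding a week.

I'll start four independent wild-type colonies on day one, treat their edges identically, and put those clones and both parents in the same sequencing batch. A gene hit in half of wild-type lineages would escape four controls only one time in sixteen. Then I'll reserve a few days to subtract parental variants, mark genes common to both backgrounds, and sort the mutant-only changes into pathways. Cloning starts after that, with the pathway on which they converge.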